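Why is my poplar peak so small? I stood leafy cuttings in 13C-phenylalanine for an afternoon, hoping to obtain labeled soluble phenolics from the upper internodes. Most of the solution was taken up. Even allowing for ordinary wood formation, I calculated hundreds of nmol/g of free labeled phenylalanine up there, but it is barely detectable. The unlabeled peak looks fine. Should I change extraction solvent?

Your label had to cross lignifying stem first, and that tissue probably consumed much of it. In Arabidopsis, expect 20–30 times less free label above the bottom 2 cm, even with uniform native pools. Uptake minus ordinary consumption overshoots because feeding seems to boost consumption, and missing label need not remain free. Poplar needs its own check, so keep your solvent and assay rinsed, consecutive 2 cm pieces. Start upper-internode standards around one-twentieth of the basal value, and harvest the base if that is where your labeled phenolics are.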